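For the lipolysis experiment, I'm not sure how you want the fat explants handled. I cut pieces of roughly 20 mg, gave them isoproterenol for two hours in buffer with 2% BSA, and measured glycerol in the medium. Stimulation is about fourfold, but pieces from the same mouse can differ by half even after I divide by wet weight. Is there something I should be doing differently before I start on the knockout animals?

Your setup sounds fine. Fourfold stimulation is a healthy response, and that much scatter is common with single explants, since wet weight is imprecise and diffusion depends on shape.

The most useful change is to put four or five pieces of about 5 mg in each well, which averages out local differences. Cut them with sharp scissors from the same region of the same depot, avoiding large vessels and lymph nodes, then pool and distribute them randomly. Blot consistently before weighing, and keep the tissue warm.

Preincubate for 30 to 60 minutes to wash out glycerol from damaged cells, then transfer to fresh buffer at 37°C with gentle shaking. Use about 0.5 to 1 mL per well, and make sure the BSA is fatty acid free. Run three or four wells per condition. You can also collect a basal hour before adding isoproterenol, so each well serves as its own control, and sample at one and two hours to confirm that release is linear.

Try this on one more wild-type mouse, aiming for replicate variation of roughly 20% or less, then go ahead. Run knockouts alongside littermates at the same time of day, and treat each mouse as one replicate. Fix a spare piece for histology, because a difference in adipocyte size would change the number of cells per milligram.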